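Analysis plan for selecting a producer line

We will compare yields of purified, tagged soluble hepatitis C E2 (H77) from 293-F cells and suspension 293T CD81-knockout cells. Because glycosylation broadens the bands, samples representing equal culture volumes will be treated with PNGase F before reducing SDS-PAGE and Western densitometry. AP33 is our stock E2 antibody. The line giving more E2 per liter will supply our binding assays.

Yield will not be calculated from AP33 signals in digested samples. With E2 from either line, this antibody gives an empty lane after PNGase F, although its binding does not require carbohydrate. Both yields would falsely appear to be zero.

The tag antibody will be the first candidate for quantification. To qualify it, we will transfer two sets of untreated, mock-treated and digested E2 from an unstained gel and probe one for the tag and one with AP33. It qualifies if it shows the fully shifted band from both lines. A separate Coomassie gel will document digestion and the presence of protein, with an enzyme-only lane to account for PNGase F near 35 kDa.

Tag signals will be read against an identically digested E2 standard within the linear range. Yield will equal the mass in the lane divided by the culture volume that the lane represents. Should the tag fail to qualify, we will use Coomassie densitometry after subtracting the matched enzyme-only signal. We will select the line with the higher mean yield across independent cultures.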